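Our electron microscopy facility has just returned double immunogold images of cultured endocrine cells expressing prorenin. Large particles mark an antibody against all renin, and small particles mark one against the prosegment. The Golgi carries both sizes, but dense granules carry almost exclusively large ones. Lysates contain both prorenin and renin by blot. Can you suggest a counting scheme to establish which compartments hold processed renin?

A gold particle appears only where an antibody can reach its epitope in the section. Small particles will therefore be scarce wherever the prosegment has been removed, but also wherever folding or a bound partner conceals it. A denaturing blot removes such obstacles, so it cannot tell you which happened in the granules.

The essential addition is a granule-bearing control line containing prorenin but no detectable renin on a reducing blot. Fix, section, label and image it alongside your cells, with at least three independent cultures each. Count both particle sizes per unit area over Golgi and granules, correct for background using cells lacking the protein, and compare the small-to-large ratios.

If the ratio also drops in control granules, the drop cannot identify processed renin. In that case, or without a control, report granules lacking accessible prosegment that may hold renin, masked prorenin, or both. A drop confined to cleaving cells supports processing, which you should confirm by blotting isolated granules. Masking is only a possibility for your antibody, which is why you need this test.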